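Dear student,

The bacterial promoter J23101 can dim when the regulator LuxR and its inducer are both present, although the cells grow normally. Nobody knows why. Because other promoters are reported relative to it, they then look stronger than they are. Whatever a yardstick does unexpectedly gets credited to the thing measured.

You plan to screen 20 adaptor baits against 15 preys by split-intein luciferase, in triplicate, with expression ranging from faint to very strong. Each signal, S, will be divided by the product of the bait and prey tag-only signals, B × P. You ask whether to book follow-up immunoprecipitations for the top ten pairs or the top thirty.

Either list depends on your own yardstick, B × P. In this assay, background can increase much less than proportionally with it. Small products then flatter non-interactors, much as dim J23101 flatters a promoter, while large ones bury real partners. You could spend weeks on the wrong pairs.

The microbiologist can withhold inducer from the reference, but you have no treatment to withhold, so you must measure the relationship. Add about 80 implausible pairings to the same run, covering your range of B × P. Fit log S against log(B × P) for these only, and score each candidate as its observed log signal minus the fitted value. Book immunoprecipitations for those beating the negatives' 95th percentile, starting with the highest.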